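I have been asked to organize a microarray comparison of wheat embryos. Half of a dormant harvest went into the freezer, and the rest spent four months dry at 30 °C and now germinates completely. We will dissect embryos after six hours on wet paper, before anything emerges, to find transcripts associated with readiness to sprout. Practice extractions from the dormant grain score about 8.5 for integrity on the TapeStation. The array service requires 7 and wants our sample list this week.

Integrity scores mainly reflect ribosomal RNA, which months of warm, dry storage can probably damage even in seeds that all germinate. So my 8.5 forecasts only the dormant half. For the stored half I should pencil in about two units less, around 6.5, and I cannot count on soaking to restore it. That allowance rests on narrow evidence from rice, so I will pilot both wheat lots side by side.

The urgent job is talking to the service, because its cutoff could remove one entire treatment. I will ask for acceptance near 6 and one tolerant labeling protocol for every sample. If the stored replicates are uniformly lower while dormant controls stay intact, extracting again is unlikely to help. Erratic scores, poor controls or values well below 6 would need troubleshooting.

Integrity will track dormancy, so regressing it out could erase real biology. I will add stored grain imbibed too cold to germinate. If it also scores low but clusters near dormant samples, degradation is unlikely to explain the main separation, although individual probes could still be biased.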